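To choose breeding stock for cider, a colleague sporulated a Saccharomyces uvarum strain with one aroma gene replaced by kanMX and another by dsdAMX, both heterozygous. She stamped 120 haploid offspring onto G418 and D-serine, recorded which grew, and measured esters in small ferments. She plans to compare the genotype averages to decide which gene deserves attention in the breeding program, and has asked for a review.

Most people would stamp a second plate and check for 1:1 segregation. However, repeat plates reproduce systematic errors, and false positives offset false negatives. D-serine scores can be wrong far more often than G418 scores, which could make the dsdAMX-marked gene look unimportant. She should test that locus by PCR in all 120 stocks, using flanking, cassette and native-gene primers that distinguish the alleles by size, with parental and no-template controls. She should then average by confirmed genotype. Reliability in this species is uncertain, and comparing the two sets of calls will measure it.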